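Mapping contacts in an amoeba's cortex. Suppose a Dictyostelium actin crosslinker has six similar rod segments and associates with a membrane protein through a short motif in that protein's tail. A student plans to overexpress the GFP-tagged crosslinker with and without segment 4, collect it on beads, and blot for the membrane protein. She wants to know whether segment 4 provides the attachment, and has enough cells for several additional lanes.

A deletion measures what the remaining protein can do, which may say little about the missing piece. For instance, talin1 lacking its R8 domain pulls down more Caskin2 than intact talin1 when both partners are overexpressed in COS-7 cells, although R8 itself binds Caskin2 directly. That finding cannot be assumed for an amoeba, but the same behaviour would make a real attachment site look irrelevant.

Use the spare lanes for a tag-only bait and for a tail with its motif disabled, pairing every bait with both partner forms. Verify comparable partner input and calculate partner recovered per unit of captured bait.

Reduced recovery supports a contribution from segment 4. An increase erased by this calculation reflects bait quantity. Recovery of the disabled tail points to stickiness or another interface. Steady or increased recovery that requires the motif leaves segment 4 a candidate and calls for testing the other segments too.

Because proteins in lysate can bridge an interaction, resolve persistent binding by testing purified, unmutated segment 4 against purified normal and disabled tails.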